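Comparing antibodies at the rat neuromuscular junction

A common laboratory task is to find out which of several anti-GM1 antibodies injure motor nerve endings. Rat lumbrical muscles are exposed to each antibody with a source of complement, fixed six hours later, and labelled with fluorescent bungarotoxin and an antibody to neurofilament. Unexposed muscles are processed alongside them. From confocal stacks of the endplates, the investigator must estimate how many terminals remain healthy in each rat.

Judge health by continuity. This early, damaged neurofilament can break apart yet remain stainable, so intensity readings and positive counts pass injured terminals as healthy.

Fix criteria on pilot injured and unexposed muscle, since the evidence is limited and comes from mice. Choose at least 100 endplates per rat by bungarotoxin alone. Blind to antibody, classify each terminal as normal (continuous branches), fragmented (disconnected pieces, however bright) or absent. Report all three categories, and compare rats on percentage normal = 100 × normal / (normal + fragmented + absent). Fragmented terminals always count as injured.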